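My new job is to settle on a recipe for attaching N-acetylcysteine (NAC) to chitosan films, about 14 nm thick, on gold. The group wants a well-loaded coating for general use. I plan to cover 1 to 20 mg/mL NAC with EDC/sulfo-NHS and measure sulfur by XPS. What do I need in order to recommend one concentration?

My instinct is to take the top of the sulfur curve, but that would select a damaged film. At 12–20 mg/mL, sulfur rises severalfold, about half of it sits on gold, and the gold signal climbs. Some chitosan has probably gone.

Could I just stop below the jump? No, because 8 mg/mL already thins these films without one. So I need ellipsometry, and above all a film soaked in plain buffer to compare against. I also need a film given just the coupling reagents, as their extra 3 nm or so might hide some thinning.

I will discard anything thinner than the buffer film, anything with the 162 eV gold-bound sulfur peak, and anything with gold clearly above the low-NAC trace. Only then will I compare free thiol at 164–165 eV. Total sulfur would count leftover MES too.

I can live with modest loading. My starting recipe will be 4 mg/mL NAC, 0.2 M EDC and 0.05 M sulfo-NHS in 0.1 M MES at pH 6.5, for 1 h at 37 °C.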